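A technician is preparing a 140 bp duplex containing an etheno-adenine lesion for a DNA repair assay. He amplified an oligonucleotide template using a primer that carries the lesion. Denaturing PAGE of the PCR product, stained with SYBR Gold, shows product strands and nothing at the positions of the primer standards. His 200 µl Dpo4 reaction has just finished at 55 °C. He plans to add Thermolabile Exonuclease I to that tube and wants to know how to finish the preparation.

The procedure follows from what can happen as the tube cools. At 37 °C, short matches between free primers become more stable. Dpo4 remains active and has dNTPs, so it can extend paired primers into duplexes, which Exonuclease I cannot digest. Dimer formation thus requires leftover primers, polymerase and nucleotides together. When primers are visible or unchecked, a column must remove the last two before digestion.

Here a sensitive stain found no primers. Pairing requires two primer molecules to meet, so it becomes much rarer as they are depleted. An extra column would cost material for little benefit, and the technician's plan is right.

At 0.5 µl of enzyme per 100 µl, his cooled reaction needs 1 µl. He incubates it at 37 °C for 4 minutes, keeps it on ice while the block heats, and gives it 1 minute at 80 °C. He then purifies it on a column with two washes and elutes in 10 mM Tris-HCl, pH 8.0. Routine native and denaturing gels of undigested and digested samples should show only full-length DNA.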